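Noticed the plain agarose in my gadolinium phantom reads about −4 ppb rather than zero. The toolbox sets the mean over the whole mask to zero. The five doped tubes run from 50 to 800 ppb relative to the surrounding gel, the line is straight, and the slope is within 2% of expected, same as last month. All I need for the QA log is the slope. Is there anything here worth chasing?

No, that offset is what you'd expect from the referencing. The doped tubes are all positive, so setting the whole-mask mean to zero pushes the plain agarose slightly negative. The same constant is subtracted from every voxel, which leaves the slope untouched.

With a straight line and a slope within 2% of expected, just like last month, you can log it and carry on.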